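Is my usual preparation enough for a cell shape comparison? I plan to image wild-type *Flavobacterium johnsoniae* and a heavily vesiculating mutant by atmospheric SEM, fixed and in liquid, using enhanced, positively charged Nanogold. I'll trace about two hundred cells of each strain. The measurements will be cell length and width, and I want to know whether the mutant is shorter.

Yes, it is. Gold alone falls short when you need to count released vesicles, which it leaves indistinct even beside sharply defined cells. That job calls for the full modified NCMIR heavy-metal counterstain afterward. Your mutant sheds vesicles, but your measurements are length and width, and those come from the outer membrane, which gold shows clearly.

Grow both strains overnight on the windows and process them in place. In a fume hood at room temperature, fix for 30 minutes with 1% paraformaldehyde plus 3.5% glutaraldehyde in 0.1 M phosphate, pH 7.4. Use the 1.4 nm Nanogold at 6 µM for 20 minutes, rinse with double-distilled water, enhance for 10 minutes and rinse again. Image in glucose solution, then trace cells lying flat against the window, applying the same rules to both strains.

Just don't describe a bare background in these images as evidence of little shedding. For the question you are asking, the overnight staining is unnecessary, so go ahead with gold alone.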